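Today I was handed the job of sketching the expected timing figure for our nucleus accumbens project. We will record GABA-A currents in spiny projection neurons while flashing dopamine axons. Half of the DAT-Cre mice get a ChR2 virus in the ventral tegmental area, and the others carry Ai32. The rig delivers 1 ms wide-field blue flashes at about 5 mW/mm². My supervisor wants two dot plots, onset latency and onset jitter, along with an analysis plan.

A hasty sketch would raise the Ai32 dots in both panels, and the jitter panel would probably be wrong. I should draw later onsets for Ai32, with equally low, overlapping jitter for the two groups.

Why do I expect that? Lower expression presumably brings the axons to threshold later. Under a strong flash, though, they should be late by about the same amount each time, and summing many axons should smooth what variation remains. Adding a constant moves a mean and leaves the spread alone: SD(L + c) = SD(L). The remaining jitter belongs mostly to the pathway, which both groups share.

Here is what I need to do.

1. I will hold the flash settings constant, stimulate every 30 seconds at 32–34°C, and block ionotropic glutamate and GABA-B receptors in both groups.
2. I will measure L from flash onset to current onset on each sweep, since an averaged trace hides the scatter. Each cell gives me one mean and one standard deviation.
3. I will take the size of the latency gap from pilot cells, and mark it as provisional until then.
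4. I will plot L against sweep number, because drift would inflate jitter. Shrinking amplitudes need not mean that timing has changed.
5. I will compare the means and the standard deviations in separate Mann–Whitney tests, with confidence intervals. Latencies stay separated by route even if I pool other properties.
6. If anyone suspects an extra synapse, I will compare with a known monosynaptic connection that also uses Ai32. If I see failures or raised jitter, I will vary light power and consider polysynaptic recruitment.

The support for equal jitter is modest and limited to one pathway, and the lower expression is an inference. My confidence interval will show how large a difference could still be hiding.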